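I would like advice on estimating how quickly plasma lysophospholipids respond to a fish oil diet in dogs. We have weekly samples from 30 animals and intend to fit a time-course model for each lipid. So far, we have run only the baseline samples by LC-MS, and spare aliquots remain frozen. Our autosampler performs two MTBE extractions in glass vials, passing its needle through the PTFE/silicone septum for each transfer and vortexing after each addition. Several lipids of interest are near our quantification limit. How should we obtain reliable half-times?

Fix the extraction closure before running more samples, because your half-times depend on small changes in weak signals. The needle cracks the septum's PTFE layer, and mixing then bathes the silicone in MTBE. Polysiloxanes released this way can suppress coeluting lipids by varying amounts, and subtracting a blank cannot restore that signal.

First, search your baseline files for a series with 74.019 Da spacing. Then replace the septa with PTFE-only discs, which you can expect to cut these peaks on the order of a hundredfold. Install a point style 5 needle, which has a conical tip and side port, as blunt tips can core the discs. Confirm the improvement on your equipment with blanks that receive all the punctures and vortexing.

Because the holes remain open, add labeled standards beforehand, chill waiting vials to about 4°C, work promptly and check evaporation by weighing. Retain the second extraction, which matters for lysophospholipids.

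After verifying recovery, linearity, precision and carryover, re-extract the baseline aliquots alongside the later weeks in random order. Otherwise, the change of closure could resemble a diet effect. Fit your curves to the standard-normalized values, allowing for differences between dogs.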